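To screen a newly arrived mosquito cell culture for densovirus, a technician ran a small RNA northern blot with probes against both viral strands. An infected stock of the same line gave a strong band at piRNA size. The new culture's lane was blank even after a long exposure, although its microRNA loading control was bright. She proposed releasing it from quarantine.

Cells can carry densovirus without making detectable small RNAs from it, even when another stock of their line makes plenty. The sparse evidence comes from sequencing, but a blot depends on those same molecules. Her controls validate the blot, and longer exposure cannot reveal absent RNAs. Keep the culture quarantined as "undetermined" while she tests its DNA by PCR with two viral primer pairs, a host pair, a known positive and a water blank. A confirmed positive outweighs the empty lane. Release requires both viral reactions to be negative with valid controls.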